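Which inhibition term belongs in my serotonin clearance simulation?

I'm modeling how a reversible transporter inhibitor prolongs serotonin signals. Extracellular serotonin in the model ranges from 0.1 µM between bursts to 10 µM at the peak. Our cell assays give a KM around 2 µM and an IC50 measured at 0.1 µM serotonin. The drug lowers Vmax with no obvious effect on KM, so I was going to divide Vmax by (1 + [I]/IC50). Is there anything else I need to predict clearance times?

Get a full inhibition curve at 10 µM serotonin, alongside fresh ones at 0.1 and 2 µM. Use initial rates and the same preincubation as your saturation assays.

Your term assumes equal potency throughout a burst, and a noisy KM cannot guarantee that. During rapid transport, carriers collect in the inward-facing state because returning with potassium is slow. A drug favoring that state can have an IC50 roughly threefold lower at the peak while KM still seems steady. Your simulation would then clear peaks too quickly.

With the curves in hand, proceed as follows.

First, estimate IC50(0.1 µM)/IC50(10 µM) and its confidence interval. A narrow interval around 1 justifies your term. Competitive behavior gives about 0.2, uncompetitive behavior gives about 20, and intermediate values suggest mixed inhibition.

Second, fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, taking θ = [S]/(KM + [S]), and simulate with:

v = Vmax[S]/{KM(1 + [I]/Kic) + [S](1 + [I]/Kiu)}

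Kic and Kiu are apparent constants for idle and saturated carriers. They become state affinities only through a transport cycle model.

Third, revisit the saturation data. When a fraction f of Vmax is left, KM should be multiplied by f + (1 − f)Kiu/Kic. Error bounds admitting both this and no change favor neither mechanism. Bounds rejecting it should send you looking for incomplete equilibration or mismatched protocols.

Fourth, to support explicit conformations in the model, compare radioligand displacement in sodium and potassium. Weaker displacement in potassium suggests an outward preference and stronger displacement an inward one, although mixed inhibitors may show no difference.

Finally, before including a carrier bound to both drug and serotonin, graph 1/(bound radioligand) against drug at several serotonin concentrations. Parallel lines indicate mutually exclusive binding, even if transport looks uncompetitive.

Don't hard-code the factor of three, since it rests on sparse evidence and may fail with altered gradients or another rate-limiting step. If new measurements must wait, call the drug apparently noncompetitive and also simulate a severalfold lower peak IC50.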